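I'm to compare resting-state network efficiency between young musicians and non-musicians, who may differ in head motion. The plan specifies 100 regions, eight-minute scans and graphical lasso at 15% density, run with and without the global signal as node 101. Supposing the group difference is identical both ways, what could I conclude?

This comparison treats offering a nuisance variable to a penalised fit as removing it. Yet the penalty might suppress that variable's links, and a correction that never acts will always agree with no correction.

So agreement about the musicians would tell me very little. I could end up crediting musical training with the effects of lying still.

The mechanism is unsettled and the evidence narrow, but an added global node leaves motion dependence intact, while prior regression reduces it. Graphical lasso alone only becomes fairly insensitive above the 5–25% band that we're in. I'll regress each region on the global signal, fit the residuals, and keep an unregressed version, since regression can itself distort group differences. In both, I'll correlate efficiency with mean displacement across 2–50% density, then test musicianship with displacement and mean connectivity as covariates.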